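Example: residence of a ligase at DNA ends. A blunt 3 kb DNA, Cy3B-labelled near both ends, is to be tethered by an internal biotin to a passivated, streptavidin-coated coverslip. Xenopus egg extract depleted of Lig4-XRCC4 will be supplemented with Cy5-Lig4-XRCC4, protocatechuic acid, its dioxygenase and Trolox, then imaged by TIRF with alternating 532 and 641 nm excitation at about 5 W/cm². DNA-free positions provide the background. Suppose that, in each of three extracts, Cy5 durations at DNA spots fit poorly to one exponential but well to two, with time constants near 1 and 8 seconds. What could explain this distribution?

A labelled ligase becomes visible when it stops near the surface, and its event ends when it leaves or goes dark. One bound state with one rate-limiting exit would give a single exponential, so the second component must enter somewhere along that path.

On arrival, the complex could stick to the coverslip instead of DNA. The DNA-free positions measure this, and sticking would explain a component only if background events approached it in both frequency and duration. On DNA, the ligase could contact Ku, engage an end directly, or join two ends brought together, since the internal tether leaves both free. All of these fall within one spot and are pooled. Ligation removes the ends and should mainly reduce further arrivals.

Once bound, Cy5 could bleach before the protein leaves. Bleaching adds the same rate to each departure rate, so it shortens durations but does not split one singly labelled population into two. To set the slow component, it would need a lifetime near 8 seconds. At about 5 W/cm², with alternating excitation, oxygen scavenging and Trolox to suppress blinking, a rough expectation is many tens of seconds or longer. An illustrative 80-second bleaching lifetime would correct 8 seconds to about 8.9 and barely alter 1 second. Immobilised Cy5 complex imaged in extract would supply the actual correction.

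Finally, scoring loses visits shorter than a frame and may merge overlapping visits at the two ends. This biases the proportions, but building an 8-second tail from 1-second visits would require high occupancy, with obvious stacked intensity steps.

The likeliest explanation is therefore at least two kinetically distinct modes of binding, with apparent exit rates near 1 and 0.125 per second. Brief Ku-mediated docking and more stable engagement of DNA ends, possibly paired ones, are plausible candidates. Durations alone cannot assign them; Ku depletion and a DNA-binding-defective Lig4 would test that assignment.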